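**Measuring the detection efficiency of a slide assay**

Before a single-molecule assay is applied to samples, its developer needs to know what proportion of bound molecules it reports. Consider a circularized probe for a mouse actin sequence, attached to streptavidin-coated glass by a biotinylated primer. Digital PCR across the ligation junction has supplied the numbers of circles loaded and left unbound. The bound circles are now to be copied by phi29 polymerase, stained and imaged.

The outcome depends heavily on the amplification mix. In conventional buffer, the growing DNA spreads along the glass and appears as a dim, irregular object with several peaks. Lowering the detection threshold admits background and spurious peaks, while raising it discards real products.

The remedy is to amplify in 15% PEG 4000. A 50 µl reaction contains 15 µl of 50% PEG, 5 µl of 10× buffer, 1.25 µl of 10 mM dNTPs, 1 µl of 10 U/µl polymerase and 27.75 µl of water. Two hours at 37 °C, sealed and humidified, yields products that stain as bright, round spots. PEG may let the strand coil by keeping it off the surface, although this is unproven. Compaction oligonucleotides give many times fewer spots.

Efficiency equals (mean spots per field × well area/field area)/(loaded circles − unbound circles), using at least three fields, and should approach one. This figure excludes ligation and capture losses. Since 15% has been optimized on only one surface, other slides warrant a titration at 0, 10, 15 and 20%.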